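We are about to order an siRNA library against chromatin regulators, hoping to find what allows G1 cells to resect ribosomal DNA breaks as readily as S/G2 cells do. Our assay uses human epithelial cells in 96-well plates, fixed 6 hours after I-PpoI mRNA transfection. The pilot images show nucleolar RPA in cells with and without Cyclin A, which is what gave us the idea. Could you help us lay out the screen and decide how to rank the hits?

Hold the order until you have tested the premise. Your pilot shows that both populations can accumulate RPA by 6 hours, which leaves open whether they do so equally readily. Expect resection to be largely restricted to S/G2 through hour 2, with G1 joining from around hour 4. Your screen could end up seeking the cause of an equality produced by the fixation time.

First, run one plate with wells fixed 0, 1, 2, 4 and 6 hours after mRNA addition. Include catalytically dead enzyme to define the RPA cutoff. Stain for Cyclin A, RPA and γH2AX, plus the nuclease where possible, and make sure both populations are similarly cut in the early wells.

Have your software search the nucleolar interior and rim, because RPA can appear before caps form. Do not let it count caps alone as resection. At each time, calculate RPA-positive damaged cells over total damaged cells, separately for each Cyclin A class, and graph both series. Validate the readout by looking for RPA2 Ser4/Ser8 phosphorylation and for loss of signal after CtIP knockdown.

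Next, choose the earliest time at which both classes are clearly damaged and S/G2 RPA exceeds background. This will probably be 1–2 hours, but the window is known from few cell lines and needs checking in yours. Judge cell cycle dependence there.

If G1 lags and later catches up, screen with an early plate and a late plate, and keep separate rankings against nontargeting controls. Knockdowns that lower early S/G2 signal are candidates for supporting prompt resection. Those that raise early G1 signal are candidates for restraining it. Those that lower only late G1 signal are candidates for acting during prolonged nuclease exposure. Recheck cutting for every hit.

Describe that last category cautiously. Continued cutting may create persistent breaks that G1 eventually resects, but this is unproven, and inherently slow G1 resection would give the same curves.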